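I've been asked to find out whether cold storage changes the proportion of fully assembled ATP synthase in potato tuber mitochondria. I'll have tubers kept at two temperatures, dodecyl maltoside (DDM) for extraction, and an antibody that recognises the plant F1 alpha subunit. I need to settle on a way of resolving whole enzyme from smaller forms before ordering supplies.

I'll be treating every loose piece as something that was loose in the tuber. That assumes my separation is harmless, whereas sorting steps often shake off the least firmly held material while sturdier components come through looking fine.

I'm reminded of baculovirus used to ferry protein into cells. After the concentrated stock is filtered, it still delivers genes but can deliver far less protein, probably because its envelope shears and spills the cargo.

My vulnerable cargo is the F1 head, and tidy bands of other respiratory complexes would be as falsely reassuring as the gene delivery. If F1 comes off, I'll underestimate assembly and might blame storage. The obvious choice, blue-native PAGE, carries just that risk, because Coomassie G-250 can release F1 from Fo. Whether it does so in potato extracts is something I need to test.

So I'll build the assay on high-resolution clear-native PAGE. I'll titrate DDM from 1–2.5 g per gram of protein, then hold the ratio constant. Samples get glycerol and Ponceau S, the cathode buffer gets 0.05% sodium deoxycholate and 0.02% DDM, and neither gets Coomassie. I'll also run one extract from each temperature by blue-native PAGE. Any F1 peculiar to that gel would point to the dye.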